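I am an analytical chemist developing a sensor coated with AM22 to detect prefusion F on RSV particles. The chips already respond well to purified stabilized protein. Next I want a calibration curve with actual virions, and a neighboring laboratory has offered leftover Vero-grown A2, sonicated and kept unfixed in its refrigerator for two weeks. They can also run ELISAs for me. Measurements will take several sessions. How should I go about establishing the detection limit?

First, replace those leftovers with virus harvested near 60 hours, scraped and clarified cold without sonication. Untreated F refolds irreversibly, leaving almost no prefusion target after three refrigerated days, so a good sensor would look insensitive. Measure on harvest day, or fix immediately for 12–24 hours at room temperature with roughly 0.05% formaldehyde. Evidence for that dose is limited, and excess abolishes binding, so test a series. Before each session, calibrate AM22 and motavizumab ELISAs against your protein, divide the first concentration by the second, and require a high ratio with total F retained.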